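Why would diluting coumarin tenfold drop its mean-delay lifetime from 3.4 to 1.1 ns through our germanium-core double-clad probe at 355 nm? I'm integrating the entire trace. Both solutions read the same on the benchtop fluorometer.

Almost certainly you're averaging in background from the probe, and a time gate will probably remove it. The germanium-doped core luminesces under 355 nm excitation. With a cladding launch, this is mainly a burst from the launch end, probably because light entering the core is quickly absorbed. The coumarin signal arrives one round trip later, about 10 ns per meter. Dilution cuts it tenfold while the burst stays put, pulling the centroid early: a 10% share arriving 16 ns ahead costs about 1.6 ns. Leaked laser light reflected from the fiber ends is the runner-up. The benchtop agreement argues against the dye itself.

For the next run, I'd do this:

1. Launch into the inner cladding, minimizing light in the core.
2. Record pure solvent with the same power, gain and geometry, and overlay all three raw traces without normalizing. Expect the same early burst in each, then a separate pulse only with dye. Check that the burst doesn't saturate the detector. Spikes that shrink with better 355 nm blocking are reflections.
3. Stop integrating the entire trace. Start in the valley before the sample's rise and include about 20 to 25 ns of decay. Remove the pre-pulse baseline, since germanium defects also have a slow glow that can look like an offset. Calibrate the instrument response centroid with a known dye, gated the same way.
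4. Check that the blank is flat inside the gate. About 1.6 m of fiber can suffice with short pulses and a fast detector. If the burst spills in, lengthen the fiber or subtract the blank, aligned and scaled on the burst. Fluorescent glue or sheathing at the tip overlaps the dye signal and still needs subtraction.
5. Repeat with a dilution series. Corrected lifetimes should be flat and match the benchtop value. Check the concentrated solution too, as 3.4 ns may already be biased low.

More laser power won't help, because signal and background rise together. If the background still swamps weak samples, try collecting above about 450 nm, as your coumarin allows, since the germanium emission is strongest near 400 nm. Failing that, deliver the excitation through a pure-silica, high-OH core, or use separate excitation and collection fibers.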